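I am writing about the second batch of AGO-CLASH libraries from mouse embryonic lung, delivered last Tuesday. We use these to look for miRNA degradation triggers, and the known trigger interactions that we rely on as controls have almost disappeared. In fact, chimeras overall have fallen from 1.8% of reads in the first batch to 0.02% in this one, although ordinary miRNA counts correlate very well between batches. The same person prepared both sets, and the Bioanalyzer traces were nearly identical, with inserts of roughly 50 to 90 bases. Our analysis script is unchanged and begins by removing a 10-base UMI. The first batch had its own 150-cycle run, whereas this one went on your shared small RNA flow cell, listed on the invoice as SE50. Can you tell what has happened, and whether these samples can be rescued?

The reads are almost certainly too short, and your libraries should be fine. SE50 gives 50 bases, so removing the UMI and a 22-base miRNA leaves about 18 for the target, which is at or below what most pipelines can map. Ordinary miRNAs still fit within the read, which explains why their counts agree.

1. Confirm this by truncating the first batch's raw reads to 50 bases, before UMI removal, and running your script. Chimeras should fall to around 0.02%.
2. Resequence the existing libraries with 150-cycle single-end reads, as before. Check how much remains of your stocks or the submitted aliquots, then requantify and aim for the first batch's depth.
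3. If too little remains, reamplify part of it for four to six cycles with the outer Illumina primers and clean it up. The UMIs will let you remove the extra duplicates.

Should the truncated reads unexpectedly retain their chimeras, check whether the delivered files were trimmed or length-filtered as small RNA data. Only then would I suspect the intermolecular ligation, which would require new preparations.

Meanwhile, you can search the current reads for each control miRNA followed by a short stretch of its known trigger. That may recover your controls, but such short matches are too ambiguous for discovering new triggers. Put the required read length on future submissions so that they stay off the SE50 run.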